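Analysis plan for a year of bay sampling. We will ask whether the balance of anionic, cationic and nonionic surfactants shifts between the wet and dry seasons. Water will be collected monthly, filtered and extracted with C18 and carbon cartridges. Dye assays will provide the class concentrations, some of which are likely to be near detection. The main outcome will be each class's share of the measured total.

All shares will be calculated from separately dried eluates. Pooling before drying reduces readings of every class in at least one estuarine water and can leave cationics undetected. We do not know whether this bay is affected, and we cannot count on such reductions cancelling in a ratio.

Each residue will be redissolved in about 4 mL of water and assayed for anionics, cationics and nonionics using 1.1, 1.1 and 1.5 mL respectively. For each class, we will add the blank-corrected amounts from both cartridges and divide by the sample volume. Its share will be that concentration divided by the sum of the three, all in molar standard equivalents.

These will be reported as apparent shares, since the classes interfere within each extract. In particular, a fall in cationics that coincides with a rise in anionics may reflect masking, and will not by itself count as a real decline. Nondetects will be recorded as below detection, never as absence.

We will use the same six assays per sample in all twelve months and compare seasons on the summed results alone.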